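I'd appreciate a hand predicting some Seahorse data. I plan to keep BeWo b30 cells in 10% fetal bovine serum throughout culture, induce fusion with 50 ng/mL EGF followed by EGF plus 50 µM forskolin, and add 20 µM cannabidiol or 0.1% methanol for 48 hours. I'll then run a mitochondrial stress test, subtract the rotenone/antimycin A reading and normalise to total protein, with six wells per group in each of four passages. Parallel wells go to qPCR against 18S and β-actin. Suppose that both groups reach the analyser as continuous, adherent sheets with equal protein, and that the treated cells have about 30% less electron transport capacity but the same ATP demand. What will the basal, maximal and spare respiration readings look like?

Let's draw two lines, one for the oxygen consumption the cells need and one for the most their electron transport chains can deliver. Basal respiration follows the first, set mainly by ATP demand and proton leak. FCCP takes us to the second. If we put the controls at an illustrative 100 basal and 200 maximal, treatment lowers the ceiling to 140, which still covers demand.

Could 48 hours of cannabidiol simply be killing cells? To mimic this loss, roughly 30% of the measured protein would have to come from dead material. That is unlikely with continuous, adherent sheets and equal protein, especially as serum binds much of the cannabidiol. Dead material would also lower basal and maximal readings together, so we would recognise the pattern.

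Next, do fused cells have enough headroom? A 30% cut reaches the demand line when control maximal respiration is below about 1.4 times basal. Fusion can alter reserve, so we should read that ratio from the vehicle wells, but nothing here suggests that demand is going unmet. We should also titrate FCCP on fused cells, since too little or too much would understate the ceiling and could blur the difference.

So we expect basal respiration to be about unchanged, maximal respiration to be about 30% lower, and spare capacity to fall proportionally further. In our sketch, basal stays at 100, maximal goes from 200 to 140, and spare goes from 100 to 40, a 60% loss. If control maximal were three times basal, spare would fall by 45%. The traces should nearly overlap at baseline and after oligomycin, provided leak is unchanged, then separate after FCCP and meet again after rotenone and antimycin A.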